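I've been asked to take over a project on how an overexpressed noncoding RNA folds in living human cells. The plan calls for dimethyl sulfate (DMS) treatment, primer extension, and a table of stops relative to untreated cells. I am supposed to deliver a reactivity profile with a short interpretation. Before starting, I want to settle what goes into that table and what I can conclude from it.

A rushed report would either delete uridine bands or call them unusual folding. Reproducible ones can coincide with pseudouridines, as in telomerase RNA overexpressed in HEK293 cells. Since results vary between labs, I need to check our RNA.

I'll map DMS-free cellular RNA with the carbodiimide CMCT, alkaline stripping and primer extension. My controls will be cellular RNA without CMCT and a CMCT-treated unmodified transcript. A stop absent from both controls will count as probable pseudouridine.

Until then, I'll list repeatable U stops as possible pseudouridines and leave them out of my structural interpretation.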